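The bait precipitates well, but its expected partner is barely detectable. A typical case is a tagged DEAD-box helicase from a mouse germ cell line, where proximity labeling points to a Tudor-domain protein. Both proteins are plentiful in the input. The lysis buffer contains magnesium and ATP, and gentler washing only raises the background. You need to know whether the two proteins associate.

The customary fix is to copy Vasa's motif II E→Q mutation, but this can make partner recovery worse. Neither a dead ATPase nor tight RNA binding shows that a mutant retains proteins.

Keep the wild-type bait and change the buffer first. Magnesium and ATP let the enzyme keep cycling and releasing its substrates. Omit both and add 1 mM EDTA, which may stall existing complexes. Capture for one hour at 4°C, and keep EDTA in all three washes. Do not chelate complexes that depend on divalent metals, such as ribosomes.

Alongside, run one sample with 5 mM magnesium acetate in place of EDTA and another with magnesium plus AMP-PNP or ATP. Certain partners bind only with nucleotide, whereas others are driven off. Normalize the Tudor protein band to recovered helicase, and take the buffer giving the greatest enrichment over your negative control. This check matters because the benefit of EDTA rests on limited work in insect cells.

Switch to a mutant only if it beats wild type by the same measure.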